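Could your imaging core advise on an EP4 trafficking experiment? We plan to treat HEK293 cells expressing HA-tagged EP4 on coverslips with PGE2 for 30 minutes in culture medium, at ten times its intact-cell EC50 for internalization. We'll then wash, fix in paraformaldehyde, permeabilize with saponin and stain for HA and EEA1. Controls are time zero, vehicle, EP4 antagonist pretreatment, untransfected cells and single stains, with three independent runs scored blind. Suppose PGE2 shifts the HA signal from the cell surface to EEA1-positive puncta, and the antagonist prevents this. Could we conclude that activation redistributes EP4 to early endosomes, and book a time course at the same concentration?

Staining after permeabilization shows where the accessible HA epitope sits at the moment of fixation, both at the surface and inside the cell. To get from there to your conclusion, the signal must represent EP4, the puncta must be early endosomes, and the change must depend on receptor activation.

Untransfected cells address nonspecific HA staining, while single stains reveal any bleed-through that could imitate overlap. EEA1 is an appropriate early endosome marker, and paraformaldehyde followed by saponin is a suitable way to reach it. Overexpressed receptor often sits in the endoplasmic reticulum or Golgi, and some may internalize constitutively, but those pools would also appear at time zero and with vehicle. They would not explain a treatment-dependent loss from the surface together with a gain in EEA1-positive puncta.

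PGE2 can act on other prostanoid receptors, but prevention by an EP4 antagonist ties the effect to EP4. The dose is also well grounded, because your EC50 describes internalization in intact cells, so you are not extrapolating from membrane binding or an amplified cAMP response. Ten times that value should give a strong response, around ninety percent of maximum for a conventional curve. Three independent runs scored blind guard against a chance result or a favorable choice of fields.

The stain does not follow individual receptors, so it cannot prove that every molecule in a punctum began at the surface, or separate faster uptake from slower recycling. Your claim of redistribution requires neither. Nor does it depend on whether the receptor keeps signaling there or is later degraded. A single time point could have missed the endosomal stage, but in the outcome you describe you would have caught it, and its onset and duration are what the next experiment will measure.

Yes, that result would support the conclusion that activation redistributes HA-tagged EP4 to early endosomes in these HEK293 cells, and you could go ahead and book the time course at the same concentration.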